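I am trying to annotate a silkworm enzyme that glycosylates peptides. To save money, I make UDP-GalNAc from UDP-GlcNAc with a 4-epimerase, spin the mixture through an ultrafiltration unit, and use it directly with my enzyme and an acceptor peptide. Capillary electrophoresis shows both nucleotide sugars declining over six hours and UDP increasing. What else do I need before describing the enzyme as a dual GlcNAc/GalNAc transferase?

You need to show that each sugar reaches the peptide when no epimerase is active. Ultrafiltration can leave enough behind to replace whichever donor is consumed, so a strictly specific transferase could produce your data.

Very little is required. Below saturation, the unused donor's half-life can be as short as 0.69/((kcat/Km) × [epimerase]). With an illustrative kcat/Km of 100,000 per molar per second, 10 nM epimerase gives roughly 12 minutes.

1. Above all, challenge the filtrate with fresh UDP-GlcNAc for the whole six hours, without transferase, and look for additional UDP-GalNAc. Do this regardless of the membrane's rating. Filtrate alone will look stable either way because it has already equilibrated.

2. If conversion occurs, use a different cleanup, verify that the donors are intact, and challenge it again. Also try deliberately returning epimerase to one transferase reaction. A donor that now disappears sooner is probably leaving by way of the other.

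3. Sample early and often, and identify what is attached to the peptide. These two sugars have identical masses and their glycopeptides may comigrate, so use sugar analysis against standards. Finding just one sugar points to interconversion. So does a product that keeps growing after its supposed donor has run out.

4. Simplify the reaction. Test UDP-GlcNAc straight from the bottle, since it could be a real donor, and test a little purified UDP-GalNAc on its own.

5. Check that donor consumed agrees with glycopeptide and UDP formed, relative to a control without transferase. Nucleotide sugars can release UDP just by decomposing.

The warning about filters rests on one epimerase system, where carryover was inferred from reaction behaviour, so its frequency is unknown. If your filtrate is inactive, and the donors interconvert neither spontaneously nor through your transferase preparation, depletion with matching products justifies the dual annotation. Otherwise, say only that the enzyme uses at least one of them.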